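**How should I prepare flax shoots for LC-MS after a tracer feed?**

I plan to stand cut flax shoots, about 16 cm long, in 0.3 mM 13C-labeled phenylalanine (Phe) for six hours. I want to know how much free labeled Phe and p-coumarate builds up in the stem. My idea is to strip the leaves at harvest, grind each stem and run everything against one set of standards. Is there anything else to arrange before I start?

**Best answer**

Find out where the label sits before you grind anything. In four-week-old Arabidopsis Col-0 stems cut just above the rosette, your feed leaves labeled Phe and p-coumarate roughly twenty to thirty times more concentrated in the bottom 2 cm than higher up. A whole-stem extract dilutes that signal and averages tissues in very different labeling states. The unlabeled pools give no warning, since they are similar along the stem.

The pattern isn't established for flax, so test for it:

1. Feed three replicate sets of shoots at 0.3 mM for six hours, topping up as needed. Use the cut position and immersion depth you intend for the main experiment.
2. Dip some extra shoots briefly in the same solution. These will show how much label simply carries over from the liquid.
3. Rinse fed and dipped stems alike. Three rinses is a reasonable start.
4. Cut consecutive 2 cm segments from the base upward, pool them by position within each set, and weigh them. Ten segments per pool is workable in Arabidopsis.
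5. Measure labeled and unlabeled Phe and p-coumarate per gram fresh weight.

Look at the dipped stems first. If they read high, improve the rinse and repeat. If the fed stems are evenly labeled and well above that control, your single set of standards will do.

If label falls steeply, extract and calibrate the segments separately. For the upper ones, a first thing to try is centering the standards at one-twentieth of the basal concentration. Such a profile shows that a gradient exists, though it can't tell you whether the base captured label from the xylem or took it straight from the feed.

Run the profile first, and if flax shows the drop, make the bottom 2 cm your main sample and report it as the fed cut end.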